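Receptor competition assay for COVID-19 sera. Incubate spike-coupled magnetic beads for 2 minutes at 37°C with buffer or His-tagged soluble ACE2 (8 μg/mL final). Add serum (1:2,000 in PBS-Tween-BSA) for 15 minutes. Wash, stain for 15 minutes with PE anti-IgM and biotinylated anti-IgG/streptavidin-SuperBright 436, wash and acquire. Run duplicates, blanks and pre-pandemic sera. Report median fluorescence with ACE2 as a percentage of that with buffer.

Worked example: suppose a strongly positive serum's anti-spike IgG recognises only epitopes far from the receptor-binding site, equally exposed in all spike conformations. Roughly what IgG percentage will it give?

There is no wash between ACE2 and serum, so soluble ACE2 is still present while the antibodies bind. Could it lower the signal by coating the beads or generally obstructing binding, and so imitate competition? To do that, it would have to cover much of the spike surface or interfere with the detection reagents.

Neither is plausible at this dose. ACE2 at 8 μg/mL is roughly 100 nM, enough to occupy its specific site but little protein compared with the BSA in a typical diluent, which is around 1 mg/mL or more. BSA and Tween already suppress nonspecific sticking, and free ACE2 is washed away before staining. Because this ACE2 carries a His tag and no Fc region, the anti-IgG reagent has nothing on it to recognise either.

That leaves specific effects. Bound ACE2 blocks antibodies whose footprints overlap or closely adjoin its own, and it can favour the open conformation of spike. This serum's epitopes are distant and equally exposed in every conformation, so the same amount of IgG should bind in both wells.

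The expected IgG result is therefore about 100% of the buffer value, with duplicates scattering by perhaps 10 percentage points as a rough allowance. For example, a median fluorescence of 20,000 with buffer would remain near 20,000 with ACE2. The serum would be reported as strongly positive for anti-spike IgG, with no detectable ACE2 competition.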